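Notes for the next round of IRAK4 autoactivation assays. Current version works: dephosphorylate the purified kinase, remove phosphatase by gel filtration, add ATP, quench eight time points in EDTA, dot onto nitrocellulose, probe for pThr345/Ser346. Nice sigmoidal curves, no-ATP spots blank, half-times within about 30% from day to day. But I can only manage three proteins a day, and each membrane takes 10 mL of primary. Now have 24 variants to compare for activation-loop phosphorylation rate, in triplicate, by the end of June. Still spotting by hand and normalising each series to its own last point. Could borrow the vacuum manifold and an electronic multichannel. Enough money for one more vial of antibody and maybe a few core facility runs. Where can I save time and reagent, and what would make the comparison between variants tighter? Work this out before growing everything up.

I'll move to plates and borrow both tools. That's 576 spots, or about eight membranes with controls. Co-expressing lambda phosphatase and washing it away during parallel affinity purification could replace gel filtration. I'll pilot wild type against the current method first, checking for blank starting signal and matching half-times.

The pilot also gets kinase-dead and T345A/S346A, since the antibody might bind other autophosphorylated sites. Both should stay blank, with the double mutant still autophosphorylating on Phos-tag. Otherwise, I'll map wild-type sites before scaling up.

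Sealed bags need only 2 to 3 mL of primary. I'll test dilution and reuse, then pool both vials.

Autoactivation depends on concentration, so I'll match that carefully, along with ATP and temperature. Last-point normalisation flatters slow variants, so each membrane gets a phosphorylated wild-type dilution series and a wild-type time course. I'll randomise replicates across days, add a late endpoint and compare fitted half-times with wild type.

Core money goes on mass spectrometry of outliers and variants near the epitope.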